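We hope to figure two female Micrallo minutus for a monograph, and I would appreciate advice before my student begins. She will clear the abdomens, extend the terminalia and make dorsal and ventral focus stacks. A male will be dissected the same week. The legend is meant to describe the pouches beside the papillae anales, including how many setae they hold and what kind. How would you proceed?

Extending first and photographing afterward is standard, but in this species it understates the contents. A pouch packed with loose setae loses most of them during extension.

Have her make both views while the terminalia are retracted, before brushing or flushing. She should repeat them after handling in fluid alone and after slow extension, tallying the setae released each time. If any escape, the first approach to try is documenting the contents from the earlier images and saving each side's setae in its own labeled vial. Dissect the male with different tools and dishes. Compare length, thickness and shape against both sexes, and examine the pouches for sockets.

The legend can say outright that the pouches are symmetrical, even if unequally filled. If the setae match the male's, "probably received during mating" is fair, whereas "deposited by the male" would wrongly exclude their being her own. Likewise, "lost during extension" is safe if she sees that, but "squeezed out by the segment" needs a "most likely." Publish the retracted and extended views side by side.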